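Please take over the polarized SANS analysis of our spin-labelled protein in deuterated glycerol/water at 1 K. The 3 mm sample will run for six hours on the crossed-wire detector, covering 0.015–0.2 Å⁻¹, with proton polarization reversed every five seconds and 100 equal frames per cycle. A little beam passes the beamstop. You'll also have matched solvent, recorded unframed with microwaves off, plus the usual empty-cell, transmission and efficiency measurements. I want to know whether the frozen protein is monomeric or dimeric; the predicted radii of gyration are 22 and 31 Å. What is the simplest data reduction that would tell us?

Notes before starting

I only need to separate 22 from 31 Å, so the question is whether I can discard the time structure. Protonated protein in deuterated solvent already has strong contrast without polarization. The intensity contains that static term, a term linear in proton polarization and a quadratic one. Summing complete cycles should largely cancel the linear term, but the quadratic term stays.

Could that remainder distort the size? After each reversal, polarization builds near the label and diffuses outward, briefly weighting one part of the molecule. But the strongly polarized neighbourhood holds few protons compared with the whole protein, and five seconds allows little bulk buildup. Even a uniform swing of ten percent would change the contrast amplitude by roughly a fifth and the averaged intensity by a few percent, mostly as a scale factor. That won't turn one radius into the other.

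Over six hours, unequal positive and negative pumping could leave a net polarization, which the microwave-off solvent wouldn't share. Slow buildup has time to spread across the protein, though, so again it mainly rescales the curve. The accompanying changes in transmission and incoherent scattering should be modest, and I can absorb the flat mismatch using the high-q end. The solvent needs no framing. Nor should the protein itself change, since it is immobilized in glass and cold neutrons deposit very little energy.

The range is adequate too. Guinier fitting holds to about 0.042 Å⁻¹ for the dimer and 0.059 for the monomer. At 0.04, they retain about 60 and 77 percent of forward intensity, an easily visible difference. The transmitted beam spot falls under the ordinary central mask.

I'll sum all frames over complete cycles, apply the standard corrections, average radially, subtract solvent and residual flat background, and fit ln I against q² from 0.015 to 0.042 Å⁻¹. I'm confident that will distinguish a predominantly monomeric sample from a dimeric one without any time-resolved modelling.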